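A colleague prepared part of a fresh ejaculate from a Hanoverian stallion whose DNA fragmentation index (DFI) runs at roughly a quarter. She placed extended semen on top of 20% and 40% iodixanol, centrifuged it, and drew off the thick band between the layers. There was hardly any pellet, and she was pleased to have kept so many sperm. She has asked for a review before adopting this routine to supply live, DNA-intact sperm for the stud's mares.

The thick band and tiny pellet suggest that little damage was removed. Almost all stallion sperm float on 40% iodixanol, including dead and DNA-fragmented ones, so her band's DFI is probably close to that of the ejaculate. Its viability may even be worse. Mixing the semen into the bottom layer is unlikely to help, because both populations would rise together.

The essential change is a layer of 30% (1.163 g/ml). Most intact sperm float in it, while damaged sperm sink onto the 40% cushion. She should proceed as follows.

1. Mix two parts 60% stock with one part isotonic buffer for 40%, and one part stock with two parts buffer for 20%.
2. Dilute gel-free semen 1:1 in warm extender, reserving some for baseline measurements.
3. Mix the suspension 1:1 with stock, bringing it to 30%.
4. Put 2 ml of 40% in a 15 ml tube. Overlay 2 ml of semen mixture, followed by 2 ml of 20%.
5. Centrifuge for 20 minutes at 1,000 × g at room temperature.
6. Take off the surface band, which holds mainly malformed sperm despite its low DFI.
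7. Collect the 20%/30% interface, staying clear of the band on the cushion.
8. On the first run, compare all three bands with the baseline for DFI, viability, motility and morphology. Damage should be greatest in the bottom band.
9. Multiply the collected volume by its concentration and divide by the total sperm loaded to obtain recovery.

Ordinary semen yields about half its sperm this way, but a stallion with this much fragmentation may yield nearer a fifth. Low-dose deep intrauterine insemination may therefore be needed. Support for the procedure is still narrow, and pregnancy rates, frozen semen and whole-ejaculate processing are untested, so her own band checks should come before routine use.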